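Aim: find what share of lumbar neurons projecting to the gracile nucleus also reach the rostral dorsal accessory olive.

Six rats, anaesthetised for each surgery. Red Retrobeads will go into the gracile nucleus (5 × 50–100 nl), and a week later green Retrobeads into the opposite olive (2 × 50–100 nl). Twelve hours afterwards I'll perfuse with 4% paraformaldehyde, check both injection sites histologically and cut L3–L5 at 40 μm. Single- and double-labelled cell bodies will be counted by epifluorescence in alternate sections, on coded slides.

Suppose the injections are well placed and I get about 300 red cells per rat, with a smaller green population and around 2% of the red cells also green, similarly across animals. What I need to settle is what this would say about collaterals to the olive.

Let's put the two clocks side by side: red gets over a week, and green gets twelve hours. Short bead survivals suit pathways within the brain, where a few millimetres separate terminal and soma. Here we have roughly 70–100 mm from medulla to lumbar cord. At a rough retrograde rate of 50–200 mm a day, travel alone takes from eight hours to two days, before allowing for uptake and visible accumulation. Many olive-projecting cells will probably still look unlabelled. Seeing some green cells only shows that the earliest beads arrived, and good injection sites or agreement between rats won't expose a shared timing error.

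Could the colours themselves behave unequally? Green is harder to see against autofluorescence, but with equal, adequate transport times we'd expect a modest loss, far smaller than the timing could cause.

So our 2%, about six cells per rat, is at best a lower bound. If verified, those cells suggest that some collaterals exist, but they can't show that collaterals are rare or the pathways separate. We should allow about seven days after the second injection, swap colours in half the rats, and check that green counts have plateaued with a longer survival.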